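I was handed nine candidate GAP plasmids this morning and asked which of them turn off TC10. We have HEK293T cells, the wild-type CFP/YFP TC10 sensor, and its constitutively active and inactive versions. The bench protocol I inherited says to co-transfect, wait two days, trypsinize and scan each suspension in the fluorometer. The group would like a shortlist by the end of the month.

I am looking for a fall in signal, so the sensor must start high. That makes the harvest the step to change. Overexpressed TC10 sensor reads almost fully active in attached HEK293T cells, but trypsinization alone sends it to baseline. A real GAP would have nothing left to lower. Treating all tubes alike won't recover that room, and I can't count on ice to preserve it. My cells will stay attached.

I'll seed coated, clear-bottomed plates. Besides the candidates, I need sensor alone, both mutant sensors, p50RhoGAP as a positive control, Rap1GAP1 as an unrelated GAP, and a sensor-free blank.

Around 48 hours after transfection, I'll rinse gently, fix in place with 3.7% formaldehyde for 15 minutes, and wash with PBS. Some live attached wells will tell me whether fixation preserves the signal range.

I'll read the monolayers from below under PBS, at several spots per well, exciting near 433 nm and collecting from 450 to 600 nm. If plate background swamps the signal, I'll move to widefield ratio imaging. After blank subtraction, R is emission at 527 nm divided by emission at 475 nm.

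Before looking at candidates, I'll calculate (R − R_inactive)/(R_active − R_inactive) for sensor alone, using mutants prepared the same way. I want a value near one. If it is near zero, or p50RhoGAP does nothing, my negatives tell me nothing.

Then I'll compare each candidate with sensor alone over at least three independent transfections, testing full-length proteins and catalytic domains where possible, since they can disagree. A hit won't prove direct action.

The evidence for the drop covers just this sensor and line, and doesn't separate lost adhesion from other trypsin effects. I'll confirm it first with attached and detached cells alongside the mutants. If we later want GEFs, I'll trypsinize on purpose and look for a rise.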